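A few misaligned bases in a reference collection can put a lake bacterium in the wrong genus. Resampling the data or changing the tree-building method leaves the error undetected, because every analysis starts from that same alignment.

Protein blots offer a companion case. Several antibodies may pick out one strong but incorrect band, probably because they bind overlapping regions and share a cross-reaction. The useful extra antibody binds somewhere unrelated. In both fields, apparent corroboration can be one mistake counted repeatedly.

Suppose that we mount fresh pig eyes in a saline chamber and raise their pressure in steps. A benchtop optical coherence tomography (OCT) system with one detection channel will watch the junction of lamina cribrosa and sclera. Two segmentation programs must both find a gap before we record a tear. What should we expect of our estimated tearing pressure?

The programs correspond to the tree methods, or the overlapping antibodies, and the image is what they hold in common. It omits light polarized at right angles to the reference state. If collagen shifts light into that state, both programs could outline an intact region, making the junction seem to fail too early. Unlike an alignment, this input cannot be repaired afterwards, because the missing component was never recorded.

In conventional scans of human eyes, scleral birefringence can counterfeit laminar disinsertion across slices and en face. For pressurised pig tissue this is a suspicion, so test it. Record two balanced orthogonal channels at each pressure, locate each gap in the polarization-dependent reconstruction, and see whether it survives summing the channel intensities. A real tear should remain, provided shadowing is excluded. Report untested gaps as suspected tears, with birefringence artifact not excluded.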